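When repeated analyses agree, what have you learned? The program BAPS sorts individuals into genetic populations, and its ceiling on cluster number also controls how finely the search begins. In a large sample, runs sharing that ceiling can all overlook the same small populations.

Or take brain imaging, where a popular noise-removal step begins at random. Run it once, resample your participants, and one processing pipeline may seem safely ahead. Restart with another seed, and it may fall behind. In each case, the reassurance came from checks that left an influential choice untouched.

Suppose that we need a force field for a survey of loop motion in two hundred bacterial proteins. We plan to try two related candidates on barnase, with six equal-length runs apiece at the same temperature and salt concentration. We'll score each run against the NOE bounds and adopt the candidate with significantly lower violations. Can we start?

Ask what never changes across those runs, because the error bars cannot include it. Barnase is our ceiling, our single seed. Differences among proteins can outweigh those between force fields, so we'd be overconfident, and might commit the whole survey to barnase's preference. Here, restarting the calculation won't help. We have to change the molecule.

Take dozens of varied monomers with experimental data, at three runs each. NOEs report on an ensemble, so combine the runs first: average the inverse cubes of each distance, or inverse sixth powers for windows much longer than tumbling, and convert back. Look through the biggest violations, because one wrongly assigned residue can tip the comparison. Add J-couplings, hydrogen bonds and compactness, and test each metric in a mixed-effects model with protein as a random effect.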